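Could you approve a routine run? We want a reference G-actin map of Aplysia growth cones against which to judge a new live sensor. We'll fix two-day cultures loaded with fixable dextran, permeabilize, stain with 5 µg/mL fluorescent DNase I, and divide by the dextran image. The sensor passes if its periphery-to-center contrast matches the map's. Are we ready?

Most people would ask about thickness, but your dextran takes care of that. I'd hold off because your reference responds to several things and you're reading it as one. Such totals run high wherever the other contributors gather. Virologists meet this when they count all pelleted shell protein as particles, although some probably sediments on scraps of membrane.

DNase I labels filament pointed ends and mitochondria as well as monomer. In Aplysia cones, on modest evidence, this residual is greatest among the central organelles. Your map will probably understate peripheral enrichment, so you could reject an accurate sensor for exaggerating.

Add about twelve sister cones per culture and permeabilize them alive to release soluble actin. Use 1% Triton X-100 for 3–5 minutes in an osmotically matched stabilizing buffer, with phalloidin and taxol at 10 µM each. Wash once, fix, and stain alongside the others. Express their mean DNase I signal as a fraction of the fixed-first signal, region by region. If the central fraction is larger, don't fail the sensor just for showing a steeper gradient.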